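Finding a label does not establish that its original bearer is present. When radiolabelled cells die after injection, their metal tag circulates and accumulates in the skeleton. A PET scan then credits bone with cells that it does not contain, unless a drug binds the freed metal for excretion.

Likewise, natural killer cells acquire the surface protein CD3 by touching activated T cells. An instrument sorting by that protein mistakes them for T cells, and their count falls short. Each label has survived separation from its owner.

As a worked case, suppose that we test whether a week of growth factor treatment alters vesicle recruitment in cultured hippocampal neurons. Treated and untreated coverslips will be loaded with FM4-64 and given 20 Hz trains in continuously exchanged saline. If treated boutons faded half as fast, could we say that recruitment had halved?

Here too a durable label stands in for its bearer, and will exaggerate that bearer's presence if it outlives it. The dye matches the metal and CD3, although it need not travel. By staying in retrieved membrane, it makes spent vesicles look full. Halving the dye lost per fusion would give the same result as halving recruitment.

Fading reports fusion only when dye departs before retrieval, and exchanging saline does not assure this. Supply both groups with about 1 mM Captisol, a dye scavenger, throughout baseline and stimulation. Because laboratories obtain differing results, verify in each group that quicker-leaving FM2-10, with Captisol, fades no faster before attributing any difference to recruitment.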